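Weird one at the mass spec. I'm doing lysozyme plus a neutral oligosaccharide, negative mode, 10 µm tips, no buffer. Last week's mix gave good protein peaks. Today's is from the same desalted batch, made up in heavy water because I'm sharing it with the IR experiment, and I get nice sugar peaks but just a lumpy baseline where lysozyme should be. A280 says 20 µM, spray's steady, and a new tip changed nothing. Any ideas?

The heavy water itself is my best bet. In negative mode, especially with wide tips and no buffer, D₂O can erase a basic protein's signal even after desalting, while neutral sugars survive. It seems to promote sodium adduction, splitting the protein across many peaks.

- Try positive mode now. Expect up to about 250 Da extra from deuteration.
- Spray the same batch in H₂O. If that fails too, check the stock and last week's settings.
- If H₂O works, try fresh D₂O without NaOD, DCl or contact with IR cells. Recovery points to contamination, and continued failure to the solvent itself.

To rescue today's mix, spin-desalt it into 20 mM ammonium acetate in H₂O and add the sugar back. If you need negative mode in D₂O, expect partial recovery with roughly 1 µm tips, ammonium acetate or in-source activation, though activation can strip bound sugar. Next time, take your MS aliquot before adding D₂O.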